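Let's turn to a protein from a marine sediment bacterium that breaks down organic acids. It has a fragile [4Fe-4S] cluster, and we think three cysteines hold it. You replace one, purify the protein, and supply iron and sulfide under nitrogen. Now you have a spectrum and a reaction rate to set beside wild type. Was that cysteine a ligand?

A damaged site can sometimes accept a cluster that it struggles to keep. So your reloaded mutant might look normal and run at two-thirds speed despite losing a real ligand. We have few documented examples, so check your own protein. Take A410 over A280, relative to wild type, both before reloading, with equal air exposure, and after reloading and desalting. Watch for an early deficit that disappears. Then remove the cysteines in pairs and all together. Does activity fall progressively while folding holds? That supports ligation, and the triple becomes your candidate negative control.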